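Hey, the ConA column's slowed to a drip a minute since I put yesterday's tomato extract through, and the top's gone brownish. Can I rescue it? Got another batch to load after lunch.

Probably, yes. The top is most likely plugged with debris, pectin and oxidised phenolics. Remove the brown layer, rinse or replace the top frit, then gently resuspend and repack.

Wash with 5 to 10 column volumes of 20 mM Tris, 0.5 M NaCl, pH 7.4. Strip with 0.5 M methyl mannoside, saving the eluate if yesterday's protein is still bound. Re-equilibrate with 10 volumes of sugar-free buffer containing 1 mM each of calcium and manganese chloride. Avoid NaOH and EDTA, which inactivate ConA.

Spin today's extract at 20,000 g for 20 minutes and filter it, ideally after adding 2% insoluble PVPP and 5 mM ascorbate against browning. If flow is still poor, batch-bind in a tube, using fresh resin if yours is brown throughout.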